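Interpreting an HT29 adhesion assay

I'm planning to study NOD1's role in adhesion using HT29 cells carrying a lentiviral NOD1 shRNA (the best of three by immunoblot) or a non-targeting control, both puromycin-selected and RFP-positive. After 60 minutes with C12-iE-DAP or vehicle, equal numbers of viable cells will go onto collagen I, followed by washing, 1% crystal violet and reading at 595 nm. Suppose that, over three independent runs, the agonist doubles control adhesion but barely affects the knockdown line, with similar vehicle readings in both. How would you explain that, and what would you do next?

The most likely explanation is that C12-iE-DAP increases HT29 adhesion to collagen I through NOD1, while basal adhesion needs little NOD1. I would next confirm this with an shRNA-resistant rescue and then test whether β1 integrins carry the effect.

C12-iE-DAP is a NOD1 agonist, and its effect largely disappears when the receptor is depleted. Both lines have undergone transduction and puromycin selection and express RFP, so those steps do not explain the difference. Crystal violet measures attached cell material, but you plate equal viable numbers, and a short adhesion assay leaves far too little time for growth to double the signal.

The point most worth weighing is the use of a single hairpin, since the best knockdown by immunoblot can still have off-target effects. A general defect in attachment or health should lower the vehicle reading too, and yours is unchanged. An off-target effect would therefore have to spare basal adhesion while removing the response to an agonist of the very receptor you targeted. That is possible, but much less likely than loss of NOD1 itself. Restoring the response with resistant NOD1 would settle it, and reproducing the loss with a second effective hairpin would be a quicker confirmation.

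As for mechanism, NOD1 signals through RIPK2 to NF-κB and MAP kinases, including p38. A response within about an hour suggests activation or clustering of existing integrins, although it does not exclude early transcription. Collagen I binding in these cells is likely to depend largely on α2β1. I would compare total surface β1 with its active conformation by flow cytometry, test α2- or β1-blocking antibodies against isotype controls, and see whether RIPK2 or p38 inhibition removes the increase. More active β1 at unchanged surface levels, seen only in agonist-treated control cells, would point to NOD1-driven integrin activation.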